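Read hastily, surplus sequencing reads from the inactive X chromosome suggest that some cells carry an extra copy. But when the method records DNA contacts, a surplus appears without one, possibly because folding affects how many contacts are captured.

Similarly, a heat-set legume gel that squashes easily seems to have a feeble protein network. Air pockets enlarged by heating are probably contributing. Both measurements respond to how the material is arranged, as well as to the property sought.

**Exercise**

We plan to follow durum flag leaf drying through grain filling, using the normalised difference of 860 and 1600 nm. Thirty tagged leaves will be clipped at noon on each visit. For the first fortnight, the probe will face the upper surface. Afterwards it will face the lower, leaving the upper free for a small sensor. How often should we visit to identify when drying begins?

**Solution**

The arrangement being measured changes partway through, and a score sensitive to arrangement will report that as an event. Leaf face takes the place of folding or air pockets, and early and late visits are the groups compared. Here the switch will push the index upward, imitating recovery or making drying seem to start late. Frequent visits would merely sharpen the false step.

In wheat, the lower face looks wetter because it reflects more near-infrared and less at 1600 nm. Since the strong water bands indicate the upper face, the contrast probably arises from structure or composition. Test the index on both faces beforehand, but don't subtract a constant, because the gap can depend on water supply. Scan the lower face from the first visit, or use water thickness fitted with the PROSPECT model, which has no detectable face bias. Then space visits to match the precision needed.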